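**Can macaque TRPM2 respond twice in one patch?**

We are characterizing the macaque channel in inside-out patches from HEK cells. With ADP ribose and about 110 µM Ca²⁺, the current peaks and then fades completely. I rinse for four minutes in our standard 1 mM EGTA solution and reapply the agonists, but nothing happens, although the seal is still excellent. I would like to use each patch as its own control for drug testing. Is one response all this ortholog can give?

**Best answer:** Try a much lower Ca²⁺ level before deciding. Your rinse leaves about 1 nM, and inactivated human TRPM2 appears to grip Ca²⁺ tightly enough to stay trapped there. Recovery rate is roughly k₀/(1 + [Ca²⁺]/K), where k₀ is the Ca²⁺-free rate and K is the inactivated state's dissociation constant. The micromolar requirement for activation is therefore a poor guide.

Wash with 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, adjusted to pH 7.1 with NaOH, for a calculated free Ca²⁺ in the low picomolar range. Omit Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes the trapped state. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in every bath solution. Sample washes from ten seconds to several minutes, probing sparingly with 1–2 s agonist pulses.

The human evidence is qualitative, and macaque channels may differ. Check by giving one patch equally long EGTA and then CDTA washes. A response only after CDTA supports trapping. Even human channels return only partly and then inactivate faster, so two responses may not be equivalent for your drug comparison.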